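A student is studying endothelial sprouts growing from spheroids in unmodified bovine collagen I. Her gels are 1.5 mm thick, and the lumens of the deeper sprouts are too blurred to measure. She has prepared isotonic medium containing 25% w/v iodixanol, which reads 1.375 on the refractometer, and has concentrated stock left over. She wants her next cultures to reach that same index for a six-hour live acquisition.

Question 1. Why must she set the collagen first and add iodixanol afterward?

Answer. Iodixanol inhibits the fibril assembly that makes collagen solid. Even 3% can prevent gelation, so premixing at 25% should leave her spheroids in liquid. Gelling ability returns when iodixanol is removed. Setting in its presence would require covalent crosslinking.

Question 2. What should she do at the bench?

Answer. She should neutralize collagen on ice at 1x salt, add spheroids in ordinary medium, and incubate at 37°C for 30–60 minutes until firm. Once sprouts have grown, she applies her 25% medium, refreshes it two or three times to offset dilution, and images in it. Equilibration scales with thickness squared from about an hour at 1 mm, so each soak needs a little over two hours.

Question 3. What remains to be verified?

Answer. Soaking is not yet known to spare existing fibrils. She should tilt untreated, soaked and premixed cell-free gels, since appearance is unreliable after matching. Soaked gels must last through all six hours of imaging, and cells must remain viable and spread.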